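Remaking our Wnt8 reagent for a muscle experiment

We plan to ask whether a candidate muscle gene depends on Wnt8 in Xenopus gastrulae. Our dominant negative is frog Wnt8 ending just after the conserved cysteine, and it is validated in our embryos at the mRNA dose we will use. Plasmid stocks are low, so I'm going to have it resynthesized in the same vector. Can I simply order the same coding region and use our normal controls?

Yes, you can. The cut site deserves a second look when you borrow it for a different Wnt or species. In Xenopus mRNA injections, for instance, the traditional position suits frog Wnt11b, but human WNT11 inhibits better when it ends 12 residues sooner. Your Wnt8 construct already works in your embryos at your intended dose, so nothing about its activity is being inferred from an alignment. Resynthesis will give you the same protein. Order the identical coding region and carry on with the muscle experiment.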